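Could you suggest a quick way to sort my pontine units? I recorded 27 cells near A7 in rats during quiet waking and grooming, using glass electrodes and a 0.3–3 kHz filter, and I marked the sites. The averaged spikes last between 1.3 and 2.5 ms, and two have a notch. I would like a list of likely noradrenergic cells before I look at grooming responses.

Sort them by relative trough delay. Total durations overlap between cell types, and many putative noradrenergic spikes are unnotched. With the main peak upward, measure from onset to the baseline crossing after the peak (D2) and from onset to the following trough (D3). Calculate D3/D2, which cancels overall stretching. Ordinary spikes stay near 1.5 however broad they are, so shortlist cells above about 1.7. That cutoff is provisional, so check for a gap in your histogram. Call shortlisted cells putative noradrenergic only where their sites lie among tyrosine hydroxylase-positive neurons.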